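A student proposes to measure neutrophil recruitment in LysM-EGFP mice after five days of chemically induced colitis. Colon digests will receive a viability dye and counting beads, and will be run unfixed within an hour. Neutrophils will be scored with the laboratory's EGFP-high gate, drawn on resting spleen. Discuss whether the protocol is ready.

**Model answer.** Loss of EGFP fluorescence through fixation is a common concern, but these samples are unfixed.

The weaker point is that one expression rule defines a population in unfamiliar surroundings. Validation cannot exclude cells or states that it never examined. Worm promoters described as exclusive to the excretory cell, for example, are also active in other tissues during embryonic life.

Inflamed colon is the unexamined setting here. Brightened monocytes would exaggerate recruitment, whereas dim new neutrophils would conceal it.

The resting EGFP gap between these populations closes in established splenic Listeria infection. Colitis may do likewise, so the gate is not ready until independent markers support it. Pilot healthy and day-five colons alongside resting spleen at identical settings. Among CD11b-positive cells, compare EGFP in Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes. If the histograms overlap substantially, count by surface markers.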